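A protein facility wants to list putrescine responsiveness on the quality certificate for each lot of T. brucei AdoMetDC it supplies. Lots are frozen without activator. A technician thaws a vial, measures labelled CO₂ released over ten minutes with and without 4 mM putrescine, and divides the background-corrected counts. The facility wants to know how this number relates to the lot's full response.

Freshly thawed enzyme could make a good lot look poor, since putrescine apparently acts slowly. Assuming exponential activation, v(t) = v∞ − (v∞ − v₀)exp(−kt), rising from basal v₀ to plateau v∞. Counts integrate this rate, so an assay lasting T captures the fraction 1 − [1 − exp(−kT)]/(kT) of the increase. A hypothetical 30-minute half-time gives roughly a tenth. Waiting 3/k beforehand captures at least 95%. Hence, hold both mixtures for two hours at 37°C, which reportedly spares basal activity, before adding substrate. Because k is unknown, vary the wait to verify a plateau and a constant control.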